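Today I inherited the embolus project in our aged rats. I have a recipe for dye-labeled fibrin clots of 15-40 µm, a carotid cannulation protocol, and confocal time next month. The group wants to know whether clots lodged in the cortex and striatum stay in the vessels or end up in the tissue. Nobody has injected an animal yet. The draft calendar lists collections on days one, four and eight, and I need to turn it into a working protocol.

The calendar is my biggest problem. It would suit mice, but rats can have no detectable small clots in vessels or parenchyma after a day. I could do every surgery perfectly and have nothing to classify.

First I need to split the question. For exit over days, I will use 15-25 µm polystyrene beads, expecting most to stay inside for the first few days and around half to be leaving or out by a week. I cannot apply those proportions to fibrin.

For fibrin, I will pilot collections immediately after injection and at 1, 3, 6 and 24 hours. Those times are educated guesses. The rat evidence is slight, and our recipe or older animals may behave differently, as might larger or lysis-resistant clots. The immediate brains will tell me whether clots arrive and whether the dye survives processing.

I also need to recognize failed injections, so each dose will contain a known number of beads in another color. I will keep that number low, because beads block vessels and make the barrier leak. Rats with few or no beads will be excluded.

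Next I will count both particles in the same sections. My estimate of the fraction left is clots per bead at a given time divided by clots per bead immediately after injection. Fragmentation could push it upward. The main collections will go wherever enough clots remain.

For location, I will give intravenous lectin before collection and stain for laminin. Each particle will be scored as in the lumen, outside the lumen but within laminin, or past laminin. If I find none, I will record how much tissue I searched and leave the proportions undefined.

Finally, beads without fibrin, after a positive early control, would let me infer clearance but not its route. Separating dissolution in the lumen from crossing followed by degradation would take early or live imaging, or impaired fibrinolysis.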